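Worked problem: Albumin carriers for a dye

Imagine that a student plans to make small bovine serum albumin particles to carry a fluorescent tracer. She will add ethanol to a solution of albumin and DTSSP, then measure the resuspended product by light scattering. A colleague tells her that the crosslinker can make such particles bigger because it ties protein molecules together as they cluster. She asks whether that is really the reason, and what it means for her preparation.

The colleague's explanation is possible, but it has not been demonstrated. DTSSP might bridge proteins as they gather. It might instead preserve large particles that would otherwise break apart or partly dissolve on resuspension. The effect itself occurs with the tetrameric M2e protein 4MtG, where more DTSSP during desolvation gives larger particles. For albumin, that is a reason to test before relying on early crosslinking to keep the size down.

She can choose a procedure without settling the cause. She should desolvate equal aliquots with no DTSSP, a low dose and a high dose. The first is then pelleted, redispersed in buffer and crosslinked, with 5 mM DTSSP for an hour at 4 °C as a starting condition, followed by a Tris quench and a wash. After identical sonication, she should measure size and protein recovery in all three, since any dissolution would cost yield.

A flat or falling size trend calls for varying pH or albumin concentration. Redissolution calls for trying the lowest early dose that keeps the particles intact. If the batch fixed afterward is smallest and retains enough protein, she should use it for the tracer.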